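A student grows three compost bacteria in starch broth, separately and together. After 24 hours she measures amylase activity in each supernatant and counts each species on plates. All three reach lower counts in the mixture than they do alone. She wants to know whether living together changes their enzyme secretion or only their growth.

**1. Can she multiply monoculture activity per cell by the mixture counts?**

She can only if activity is proportional to density, and secreted activity can plateau. A species that falls to a quarter of its count while staying on its plateau supplies nearly the same activity. Scaling credits it with a quarter, so the rest looks like stimulation.

**2. What should she measure instead?**

She should grow every species alone to final densities spanning its monoculture and mixture counts, with starting starch and harvest time fixed. She expresses activity as a rate, confirms that rates add in blended supernatants after allowing for dilution, and fits V(n) = un/(K + n), where n is density, u the plateau and K the half-saturation density. Saturation is documented in few systems, so she also tries a proportional fit.

**3. How does she interpret the observed activity, O?**

She sums the curves at mixture counts to get P and at monoculture counts to get S. Population change accounts for P − S, while O − P is the apparent secretion change, including calibration error. The plain sum of measured monoculture activities remains her benchmark, and it suffices if all three stay on their plateaus.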